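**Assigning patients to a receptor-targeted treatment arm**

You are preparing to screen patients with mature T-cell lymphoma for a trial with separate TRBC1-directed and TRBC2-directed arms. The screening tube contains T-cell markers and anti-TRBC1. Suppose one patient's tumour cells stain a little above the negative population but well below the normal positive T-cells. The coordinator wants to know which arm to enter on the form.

Stain TRBC1 and TRBC2 together before assigning an arm. Weak staining with TRBC1 alone can be artefactual, and roughly two-thirds of TRBC1-dim neoplasms are actually TRBC2-restricted. Even a negative tumour may express neither isoform.

Gate the tumour on other markers and, beside a normal control, look for over 85% of one isoform. If staining stays dim or double-negative, exclude γδ and NK cells, then stain the other surface antigens, fix, permeabilise and stain both isoforms cytoplasmically. Report persistent absence as TRBC loss. Leave the target as indeterminate while testing is pending, and enter only a demonstrated isoform.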